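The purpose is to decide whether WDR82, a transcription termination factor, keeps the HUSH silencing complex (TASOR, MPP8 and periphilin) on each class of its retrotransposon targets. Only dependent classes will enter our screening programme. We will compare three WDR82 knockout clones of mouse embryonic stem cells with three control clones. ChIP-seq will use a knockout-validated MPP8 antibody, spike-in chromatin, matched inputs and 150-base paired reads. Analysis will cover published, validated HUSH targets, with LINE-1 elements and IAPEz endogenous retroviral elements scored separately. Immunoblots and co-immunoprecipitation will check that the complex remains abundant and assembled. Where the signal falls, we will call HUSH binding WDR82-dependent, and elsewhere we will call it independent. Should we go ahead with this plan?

Losing WDR82 could lower the ChIP signal simply by depleting or dismantling HUSH, but your immunoblots and co-immunoprecipitation would reveal that. A global fall in binding could be hidden by normalisation, which the spike-in prevents, and three clones per genotype guard against clonal quirks. Young repeats also map ambiguously, but long paired reads, matched inputs and scoring by class should suffice, since the same ambiguity applies to both genotypes.

That leaves the question of what the antibody brings down. It recovers DNA crosslinked to MPP8, whether or not TASOR and periphilin are there too. MPP8 has its own chromodomain, which binds H3K9me3, so it has a way of staying on chromatin that need not involve the rest of HUSH. At IAPEz elements, KRAB zinc-finger proteins and KAP1 recruit SETDB1 to lay down dense H3K9me3 largely independently of HUSH. At many young LINE-1 targets, both the mark and HUSH binding depend more on transcription-coupled recruitment.

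Now suppose WDR82 is needed to hold the complete complex on both classes. In the knockout, LINE-1 elements would lose MPP8 along with its partners, and you would correctly call them dependent. IAPEz elements could lose TASOR and periphilin yet keep their H3K9me3, and with it much of their MPP8. You would call them independent and wrongly exclude them from screening. Antibody validation would not catch this, because the signal really is MPP8. Nor would co-immunoprecipitation, which shows that assembled complex exists in the extract without showing what sits on a particular element.

I would change the plan before going ahead, by adding spike-in ChIP-seq for TASOR, the scaffold of the complex, in the same six clones. I cannot be sure that the subunits will part company, but the risk is credible and falls directly on your comparison between classes. Call a class independent only if both proteins stay, and count loss of TASOR with retained MPP8 as evidence that the complex depends on WDR82 there.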